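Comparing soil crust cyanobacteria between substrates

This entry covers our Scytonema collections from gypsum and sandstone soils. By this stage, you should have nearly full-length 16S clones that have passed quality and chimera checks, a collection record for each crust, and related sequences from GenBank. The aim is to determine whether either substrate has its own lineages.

1. Locate recurring differences among 16S copies within sequenced strains. Divergent copies can put one organism on several branches, and soil clones alone cannot reveal this.
2. Unless each strain's copies cluster together, type all sequences at those positions, shelving doubtful ones. Include GenBank entries, since they also sample individual copies.
3. Realign each type on its own, and record exclusions by substrate, because uneven sampling can create or conceal a preference.
4. Report only clades in the strict consensus of Bayesian, parsimony, and likelihood trees, because any single tree can overstate resolution even after sorting.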